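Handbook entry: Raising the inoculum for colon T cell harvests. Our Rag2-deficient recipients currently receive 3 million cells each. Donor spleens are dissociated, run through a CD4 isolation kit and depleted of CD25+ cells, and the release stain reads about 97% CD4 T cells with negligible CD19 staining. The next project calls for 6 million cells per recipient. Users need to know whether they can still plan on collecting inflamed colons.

Yes, plan for colitis as usual. A larger dose can prevent disease when it delivers about 6 million conventional CD4 cells together with plentiful B cells and residual CD25−Foxp3+ cells, as CD25-depleted whole spleen can. Our preparation is purified CD4 cells, so it lacks the B cells that let converted regulatory T cells accumulate. Such transfers remain colitogenic at 6–10 million cells.

1. Run the normal release stain on each batch, because it confirms that isolation and depletion worked.
2. Count viable cells and inject 6 million per mouse, since including dead cells would overstate the dose. The preparation needs no extra depletion.
3. Weigh and score the mice on the standard schedule, and apply the approved humane endpoints, because these animals are expected to become ill.
4. Book the harvest for the usual window and adjust it to clinical signs, since twice the cells need not mean half the time to disease.
5. Fix a piece of each colon before digesting the rest, so that histology can confirm the T cells came from inflamed tissue.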